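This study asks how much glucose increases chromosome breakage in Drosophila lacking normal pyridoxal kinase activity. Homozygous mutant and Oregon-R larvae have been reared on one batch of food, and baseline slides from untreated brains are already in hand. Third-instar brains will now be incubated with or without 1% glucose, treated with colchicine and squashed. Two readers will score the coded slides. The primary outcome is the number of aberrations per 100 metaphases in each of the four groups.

The usual choice would be to give every dish the same colchicine treatment and assume equal arrest. However, roughly 40% of mitotic cells in glucose-exposed mutant brains keep their spindles, while the other groups lose theirs. The group of greatest interest may therefore supply fewer scorable metaphases. We will include tyrosine, which roughly halves this resistance without detectably altering breakage. Pyridoxal phosphate at 1 mM also improves arrest, but it suppresses our outcome and will be confined to rescue controls.

**Preparation.** Tyrosine will be dissolved directly in warm 0.7% NaCl for a final concentration of 1.7 mM (0.31 mg/mL). After cooling, fetal bovine serum will be added to 10%. All four groups will spend four hours at 25°C in 2 mL of this medium, with glucose as assigned and tyrosine present throughout. At 2.5 hours, each dish will receive colchicine to 10 µM. Hypotonic treatment and fixation will follow 90 minutes later.

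**Scoring.** We will aim for 800 metaphases from at least eight brains per group and calculate 100 × aberrations / metaphases for each brain. These values will be used to compare the glucose response between genotypes. If shattering prevents counting, all groups will be reported as the percentage of cells with aberrations.

**Verification.** Readers will record anaphases as evidence of failed arrest. Parallel brains will be immunostained for tubulin to obtain the fraction of mitotic cells retaining spindles, which we do not expect to reach zero in glucose-treated mutants. Because the evidence that tyrosine leaves breakage unchanged is limited, we will also score glucose-treated mutants without it.

**Scope.** The benefit is established for only one allele at 1% glucose, so spindle staining will include this extra group. Existing counts made without tyrosine will be retained, since its purpose is to improve spindle depolymerization.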